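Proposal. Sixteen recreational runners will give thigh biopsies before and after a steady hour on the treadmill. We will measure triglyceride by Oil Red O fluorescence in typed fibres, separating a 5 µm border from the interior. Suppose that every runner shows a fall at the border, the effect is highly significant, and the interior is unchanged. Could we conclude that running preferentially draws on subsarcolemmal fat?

Review. The argument rests on agreement among samples that all pass through one detection method. Agreement shows that a pattern is unlikely to be chance. It cannot show where the pattern comes from, since a method that sees one region better than another will do so for everyone, and will produce a small P value as readily as physiology does.

All sixteen runners would share the same dye. Its background may obscure interior droplets, and it may label membrane lipid at the border. An unchanged interior could therefore mean either that nothing was used or that the loss was invisible. Your conclusion would choose the first without having excluded the second.

Oil Red O is known to give just this pattern after moderate cycling, in muscle where BODIPY 493/503 shows similar depletion at the edge and centre. However tidy your result, it would need confirmation. Budget for spare sections from every biopsy, stain them with BODIPY with each runner's pair on one slide, and image within about a day. Test the region-by-time interaction directly, as significance in one region alone does not establish a difference. Electron microscopy is an alternative. Without either, report reduced peripheral staining, state that central depletion may have been missed, and omit the claim of preferential use.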